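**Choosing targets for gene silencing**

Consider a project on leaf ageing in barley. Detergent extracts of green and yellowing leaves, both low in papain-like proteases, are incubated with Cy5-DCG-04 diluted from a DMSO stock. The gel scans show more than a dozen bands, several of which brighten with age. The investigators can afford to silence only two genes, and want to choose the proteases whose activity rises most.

Hydrolyse the probe and relabel before ranking anything. The standard reagent is an ethyl ester that can tag many unrelated proteins, so a brightening band may merely track a bystander's abundance while concealing a real protease. Generate the free acid with one hour in 10 mM NaOH and 10% DMSO, using 100 µM probe. Apply it promptly at 1 µM to extracts buffered at pH 5.5 with DTT, and shortlist only bands that E-64 blocks. Because the gain in specificity is unquantified and may vary between enzymes, include ester-labelled lanes for comparison.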